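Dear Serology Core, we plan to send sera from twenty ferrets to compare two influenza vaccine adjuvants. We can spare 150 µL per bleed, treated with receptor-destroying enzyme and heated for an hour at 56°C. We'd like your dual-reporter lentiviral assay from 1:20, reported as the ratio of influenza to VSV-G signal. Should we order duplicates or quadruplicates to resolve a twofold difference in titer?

Dear colleagues, before counting wells, we should consider that you'd receive only a ratio of two signals, both exposed to your samples. When two quantities decline together, their ratio understates the decline, however often it is measured. Neuroanatomists find that an overdiluted antibody gives about the same proportion of spots at synapses while detecting far fewer synapses, because the total count drops too.

For you, a drop in VSV-G would mask part of the drop in influenza signal. Titers would read low, probably most of all for weak sera whose endpoints lie at high serum concentrations. Quadruplicates would just measure a distorted adjuvant difference more precisely.

We raise this because ferret sera can neutralize VSV-G nonspecifically, even when prepared as you describe. Documentation is scant and the cause unknown, so we can't offer a correction factor.

Please first send several immune sera from each arm, with their pre-immune partners. We'll test VSV-G beside RdPro, an envelope reported to escape this inhibition, using the assay's own cells and backbone at every dilution. We'll accept a control that stays near 100% of its no-serum signal, within replicate scatter and without a dose trend, then use that pilot's variability to choose your replicate number.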